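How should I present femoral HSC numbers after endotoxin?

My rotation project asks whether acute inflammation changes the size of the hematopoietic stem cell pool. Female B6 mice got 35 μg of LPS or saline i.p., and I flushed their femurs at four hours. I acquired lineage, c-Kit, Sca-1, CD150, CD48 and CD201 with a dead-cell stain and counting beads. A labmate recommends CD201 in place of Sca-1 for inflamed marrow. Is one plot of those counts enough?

That swap would make the pool look depleted, because HSCs have strongly reduced their CD201 by your harvest time. Make two plots instead. In the first, show live, single Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells per femur: (gated events ÷ bead events) × beads added ÷ fraction of marrow stained. In the second, show the CD201⁺ percentage within that gate. Expect the first to stay level while the second falls. This pattern has little replication, so overlay your groups' Sca-1 histograms, and run a pilot before trying later times.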